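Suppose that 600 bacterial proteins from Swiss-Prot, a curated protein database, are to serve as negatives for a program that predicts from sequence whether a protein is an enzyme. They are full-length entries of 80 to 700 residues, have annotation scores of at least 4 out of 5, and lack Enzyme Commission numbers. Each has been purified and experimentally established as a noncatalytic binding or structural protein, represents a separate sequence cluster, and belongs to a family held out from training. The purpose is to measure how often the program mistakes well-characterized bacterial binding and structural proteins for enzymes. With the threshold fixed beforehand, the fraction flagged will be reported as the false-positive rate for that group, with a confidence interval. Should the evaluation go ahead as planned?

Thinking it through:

Could some of these negatives really be enzymes? A missing Enzyme Commission number often means only that nobody has looked, and a program that correctly flagged such a protein would be charged with an error. Here, though, every protein has been purified and experimentally established as noncatalytic. An overlooked activity remains conceivable, but even three hidden enzymes, all flagged, would move the estimate by only half a percentage point. I can trust the labels.

Might the program recognize proteins it has already seen, or might the set count the same protein many times? The families were held out from training, which addresses memorization, and each entry represents a separate sequence cluster, which removes near duplicates. Some may share a distant fold with enzymes, but being fooled by that resemblance is exactly the kind of mistake the test should count. Because the threshold is fixed beforehand, it also cannot be tuned to flatter the result.

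Are 600 enough? If the program flags 5 percent, the standard error is the square root of 0.05 times 0.95 divided by 600, or about 0.9 percentage points. That gives a 95 percent interval of roughly 3.5 to 7 percent. Even at the least favorable rate, one half, the margin is only about four points, so the estimate will be informative.

Does the selection distort the claim? Well-annotated bacterial proteins of 80 to 700 residues could behave differently from fragments, eukaryotic proteins or uncharacterized sequences. That would matter if the number were offered as an error rate for whole proteomes, but it will be reported for the group sampled. Likewise, a set containing only negatives cannot measure sensitivity, and no such claim is being made.

I am confident that the design supports the stated measurement. The evaluation should go ahead as planned.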